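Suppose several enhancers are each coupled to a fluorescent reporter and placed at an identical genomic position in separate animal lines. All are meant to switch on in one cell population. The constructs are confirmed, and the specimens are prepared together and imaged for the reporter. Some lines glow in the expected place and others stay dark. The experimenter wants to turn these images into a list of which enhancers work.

Reporter signal requires both an active enhancer and surviving cells of the right type. Darkness therefore implies inactivity only once those cells are known to be there. Confirmed constructs, identical insertion sites and glowing sister lines cannot establish that for the dark line.

It follows that this line needs a second, independent observation. Co-stain it for an endogenous marker of the population, alongside a positive line. If the marker is normal, conclude that no activity was detectable. If the marker is missing too, although the stain worked, either requirement could have failed, so report the line as inconclusive.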